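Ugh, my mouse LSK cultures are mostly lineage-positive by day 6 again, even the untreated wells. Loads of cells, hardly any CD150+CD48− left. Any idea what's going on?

My best bet is that the medium is driving differentiation, since the untreated wells do it too. Serum, IL-3, IL-6 and high SCF all favor lots of mature cells, and albumin lots vary. Even in serum-free media that contain albumin, such as SFEM, the cells differentiate quickly and release inflammatory cytokines. Try going albumin-free with Ham's F-12 plus 1 mg/mL PVA, ITS-X, HEPES, glutamine, 10 ng/mL SCF and 100 ng/mL fresh TPO on fibronectin, ideally at 5% oxygen.

Next is crowding. Start with about 1,000 to 2,000 cells in 200 µL, change the medium gently every two to three days, and split before confluence. The starting population matters too. Only around a tenth of LSKs are CD150+CD48−, and the rest quickly swamp them, so sort that fraction directly and check purity.

Staining could also be exaggerating the loss. CD48 rises in culture, so add EPCR and count EPCR+CD150+ LSKs per well. You may have kept more than the percentage suggests. Use a viability dye and a cultured-cell lineage FMO, since these cells are more autofluorescent.

To separate the causes, run one plate comparing your medium with PVA medium, each with bulk LSKs and 50 to 100 sorted HSCs per well, and stain on days 3 and 6. Rescue by PVA implicates the medium, while rescue by sorted HSCs points to input or crowding. If everything still differentiates, replace the cytokines and borrow medium from a lab where it works.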